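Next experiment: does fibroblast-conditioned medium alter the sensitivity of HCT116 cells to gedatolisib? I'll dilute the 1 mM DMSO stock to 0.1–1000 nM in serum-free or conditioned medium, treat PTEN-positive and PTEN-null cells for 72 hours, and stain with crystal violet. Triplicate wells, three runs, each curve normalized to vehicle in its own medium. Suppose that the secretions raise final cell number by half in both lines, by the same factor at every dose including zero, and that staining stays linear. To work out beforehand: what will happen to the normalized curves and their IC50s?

Each curve is divided by vehicle in its own medium, so the 1.5-fold increase appears in both numerator and denominator and cancels. Gedatolisib could have effects beyond PI3K/mTOR, but that would bear on why it inhibits growth. The same compound is in both media, and the cancellation holds whatever its targets are.

Raw crystal violet readings, after background subtraction, will be 50% higher in conditioned medium at every dose. Within each line, the normalized curves will superimpose and the IC50 will be unchanged, apart from experimental scatter. Any difference between PTEN-positive and PTEN-null cells will persist. The secretions increase cell number without changing relative sensitivity to gedatolisib.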